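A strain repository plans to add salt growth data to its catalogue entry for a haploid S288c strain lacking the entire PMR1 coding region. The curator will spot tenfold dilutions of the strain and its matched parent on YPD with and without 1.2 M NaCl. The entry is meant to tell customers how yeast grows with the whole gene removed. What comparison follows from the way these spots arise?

Compare the deletion directly with its parent, as planned. Each spot reflects the cells deposited, their general vigour and their response to salt. Equal starting densities fix the first, and plain YPD reveals the second, so any further gap on NaCl measures the third for the genotype plated. Trouble arises when that result is extended to evolved PMR1 start-loss or missense alleles, which confer resistance although deletion confers sensitivity. Here complete removal is itself the subject, so no such extension occurs. Run the plates and catalogue the result as the deletion's phenotype.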